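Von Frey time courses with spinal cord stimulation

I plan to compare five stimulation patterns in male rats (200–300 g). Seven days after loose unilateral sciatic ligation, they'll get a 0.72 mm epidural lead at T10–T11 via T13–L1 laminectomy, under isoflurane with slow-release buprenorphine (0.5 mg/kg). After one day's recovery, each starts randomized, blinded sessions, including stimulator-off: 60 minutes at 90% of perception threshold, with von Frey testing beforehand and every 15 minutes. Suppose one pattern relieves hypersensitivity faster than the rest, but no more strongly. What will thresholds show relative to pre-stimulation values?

Sciatic ligation lowers the withdrawal threshold of the injured paw, so relief appears as a rise above the pre-stimulation value. Speed determines how early that rise occurs, while strength determines how high it goes.

Implantation could itself alter sensitivity through inflammation or cord compression. To change the comparison, however, it would have to abolish the hypersensitivity, impair withdrawal, or shift thresholds differently between patterns within an hour. A 0.72 mm lead can injure an occasional rat, which should be excluded if it shows motor deficits. Otherwise, every pattern is tested with the same implant against a baseline taken after surgery, and stimulator-off sessions reveal any drift. Surgery is therefore unlikely to create or conceal a difference in onset.

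Slow-release buprenorphine acts for roughly two to three days, so it may raise baselines and narrow the available response in the earliest sessions. It would have to push thresholds near the testing cutoff to erase the pattern. Partial masking is more likely at this modest dose, and drug levels change little over 60 minutes, while randomized order spreads the effect among patterns. Confirming that each pre-stimulation threshold remains clearly below its pre-injury value, and postponing the session if it does not, covers this concern.

The faster pattern should therefore show a larger rise from baseline at the early readings, most likely 15 or 30 minutes. The other effective patterns should then catch up, reaching a similar plateau by about 45 to 60 minutes, provided their onset fits within the session. Stimulator-off thresholds should stay near baseline. The signature is a shorter time to half-maximal relief with the same peak, although differences confined to the first 15 minutes would be missed.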